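A blank that produces the effect you are measuring makes your sample look weaker than it is.

In light-driven disinfection, bare roughened plastic removes bacteria from water, probably by adhesion, whereas plastic coated with the light-sensitive agent removes few in darkness. Subtracting the bare control therefore understates killing by the coating.

In bacterial capture assays, non-infectious particles lacking the targeted protein can stick more than complete ones do nonspecifically, probably through sugars. Subtracting them understates capture. Both blanks bring a background that the sample doesn't share.

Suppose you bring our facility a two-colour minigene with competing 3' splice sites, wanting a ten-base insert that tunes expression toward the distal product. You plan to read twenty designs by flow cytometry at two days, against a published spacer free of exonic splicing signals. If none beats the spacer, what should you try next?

Each design replaces the spacer, just as the coating replaces the bare surface. If the spacer already favours the distal product, you could abandon twenty usable designs.

Before ordering more, let us test your baseline. Spacers cleared of exonic signals can retain intronic elements that suppress the intron-proximal site, so a tie may mean that both inserts work. We screen controls, junctions included, against conserved intronic motifs. We then run six to nine unrelated ten-base controls in triplicate, as some act without a known motif. After setting aside and reporting motif-bearing controls that shift as predicted, we rescore your designs against the others' mean.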